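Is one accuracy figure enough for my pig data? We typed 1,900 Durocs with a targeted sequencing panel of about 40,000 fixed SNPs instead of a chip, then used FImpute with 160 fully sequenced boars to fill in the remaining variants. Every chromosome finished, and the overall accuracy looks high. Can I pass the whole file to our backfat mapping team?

Passing it on now could present badly guessed megabases as reliable genotypes. A few poor windows barely move an overall average.

Targeted panels, like chips, tend to have gaps where unique probes are hard to design. Whole-genome data can be unusually rich in variants in those very places, leaving too few typed sites to distinguish haplotypes. Sometimes that makes FImpute abort the chromosome, but it can also finish with poor calls.

Tally reference variants and successfully typed panel SNPs per megabase, and compare each tally with its chromosome median. Highlight panel gaps, above all those with excess variants. This takes judgement, as there is no tested cutoff.

Then hold out a fifth of the boars at a time, keep only their panel sites, and impute them. Graph the true-versus-imputed correlation by megabase, and tell the mapping team to distrust signals wherever it drops under about 0.7.

Next time, do the tally first. Should a run crash, drop the most lopsided block from both genotype inputs and the map, reindex, and record it as untested.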